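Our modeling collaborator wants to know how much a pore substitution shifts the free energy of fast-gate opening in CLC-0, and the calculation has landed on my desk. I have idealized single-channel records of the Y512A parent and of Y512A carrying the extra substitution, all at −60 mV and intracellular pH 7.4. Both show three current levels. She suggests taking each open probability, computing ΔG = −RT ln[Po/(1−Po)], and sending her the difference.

A quick answer would misreport slow inactivation as fast-gate energy. Y512A still inactivates often, sometimes too briefly to spot, and the two constructs may differ, so the errors need not cancel. For each, I will fit the fast time constant of the zero-current dwells and drop zero-current events exceeding five times that value, roughly 50 ms for the parent. Only the remaining times at zero, one and two open pores enter Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). I will also report how the energy difference moves with cutoffs from four to ten time constants.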